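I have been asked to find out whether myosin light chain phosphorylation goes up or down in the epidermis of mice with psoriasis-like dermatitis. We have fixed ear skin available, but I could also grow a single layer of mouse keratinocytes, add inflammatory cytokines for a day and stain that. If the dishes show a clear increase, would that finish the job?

Staining dishes is the usual shortcut, but it risks getting the sign wrong. Psoriasis-like cytokines raise myosin light chain phosphorylation in human keratinocyte monolayers, even on soft gels, yet lower it in reconstructed human epidermis. For mice, I should assume neither agreement nor reversal. Nuclear YAP and broken junctions won't decide it, since both human models show them. I need to measure the layered tissue itself. I will section inflamed and control ears, stain for the mono- and diphosphorylated light chain, and base my answer on background-subtracted epidermal intensity per field.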